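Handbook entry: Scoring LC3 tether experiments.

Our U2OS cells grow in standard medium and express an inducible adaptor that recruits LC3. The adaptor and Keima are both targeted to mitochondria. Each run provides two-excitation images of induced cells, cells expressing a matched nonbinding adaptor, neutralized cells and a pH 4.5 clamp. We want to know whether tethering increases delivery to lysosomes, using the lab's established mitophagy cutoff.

Use the established cutoff. Keima can undercount when lipid droplets are forced into lysosomes, because that load can weaken acidification and provoke exocytosis. The cargo here is mitochondria, which is what the cutoff was set for, and induced mitophagy is not known to trigger that export. Routine scoring applies.

1. Confirm that clamped cells fall above the cutoff and neutralized cells below it. This verifies the reporter and the day's optical settings.
2. Subtract background and segment on the sum of both channels, so that selection favors neither acidic nor neutral structures.
3. Calculate I560/I440 and apply the same cutoff to all images, so that groups remain comparable.
4. Divide the area above the cutoff by the total Keima area in each cell. This allows for differences in mitochondrial content.
5. Compare induced cells with the nonbinding control across independent cultures, which isolates the effect of recruiting LC3.
6. Plot the distributions so that partial responses are visible, and read an increase as greater lysosomal delivery. No enclosure correction or triglyceride secretion assay is needed.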